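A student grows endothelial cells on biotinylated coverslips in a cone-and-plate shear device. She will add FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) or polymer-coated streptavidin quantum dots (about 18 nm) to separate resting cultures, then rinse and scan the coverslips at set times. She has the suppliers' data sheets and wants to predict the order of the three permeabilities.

**1. What must she decide first?**

She must assign routes, because size ranks only tracers that travel the same way. These proteins use junctions, whereas the dots appear to cross cell bodies.

**2. What order should she predict?**

Dots should lead, at roughly four times avidin's permeability, with the phycoerythrin conjugate last. Putting dots last could underestimate them more than tenfold.

**3. How can she check?**

Evidence is limited, so she should look for diffuse deposits over cell bodies, calling the permeability apparent until a biotin-free coverslip rules out retention inside cells.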